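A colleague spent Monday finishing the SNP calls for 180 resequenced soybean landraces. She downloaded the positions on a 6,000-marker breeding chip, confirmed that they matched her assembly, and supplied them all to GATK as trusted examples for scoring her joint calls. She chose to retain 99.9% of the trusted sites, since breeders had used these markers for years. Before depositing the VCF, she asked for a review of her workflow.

Rerun the recalibration before depositing. A dependable chip marker can still attract misplaced reads in soybean's duplicated genome. Such sites teach the model that artifacts look acceptable, and retaining 99.9% of them forces the score threshold down, letting many doubtful SNPs through.

Pull the chip sites from your raw joint calls and drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Give VariantRecalibrator only what remains, for both training and truth, then rescore the full raw callset. Leaving the original list as truth would keep the threshold too permissive.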